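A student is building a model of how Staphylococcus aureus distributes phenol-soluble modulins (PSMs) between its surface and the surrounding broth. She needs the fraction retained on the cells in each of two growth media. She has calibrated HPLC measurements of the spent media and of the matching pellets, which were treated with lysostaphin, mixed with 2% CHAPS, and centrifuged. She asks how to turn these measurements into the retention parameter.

Let S be surface peptide and M be peptide in the medium, both per milliliter of culture. The parameter is f = S/(S + M).

Now consider what reaches her vial. Digestion exposes S and an unknown internal amount I, but only a fraction r survives extraction and clearing. She therefore measures L = r(S + I). One might expect L to be at least S, yet lysed cells give less PSM than intact cells washed with the same CHAPS. Released proteins or lipids may carry the peptides into the debris, although this is unproven.

Substituting L for S thus makes f too small. Because f is usually only about 0.1–0.2, a proportional loss from the pellet passes almost fully into the answer. If r differs between media, it can also mimic a change in retention. Nor does L − S give I, since it equals rI − (1 − r)S, which can be negative.

She must therefore estimate S from unbroken cells.

1. Harvest 5 ml of each overnight culture, keeping its medium to measure M.
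2. Vortex the pellet for 10 minutes with 300 µl of 6 M guanidine hydrochloride. Centrifuge for 5 minutes at about 20,000g.
3. Dry the liquid, extract with 1 ml of 40% acetonitrile, and centrifuge. Dry 800 µl, dissolve in 300 µl of water, clarify, and inject 100 µl.
4. Elute a polymeric reversed-phase column at 1 ml/min in 0.1% trifluoroacetic acid, with about 32 minutes at 50% acetonitrile and an 18-minute rise to 90%. Monitor 215 nm.
5. Obtain masses from N-formylated standards. Then S = mass/(5 ml × 0.8 × 1/3).
6. Confirm by SDS-PAGE that the wash has fewer bands than an equivalent lysate.

The resulting f is the extractable surface share of recovered PSM. Evidence for the lysis loss is limited, so she should gauge it with a split pellet from each medium.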